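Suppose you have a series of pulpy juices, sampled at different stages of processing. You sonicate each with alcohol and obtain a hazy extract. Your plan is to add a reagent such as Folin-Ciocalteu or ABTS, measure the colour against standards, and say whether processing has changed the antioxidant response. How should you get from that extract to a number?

The particles that scatter your light can also carry compounds you want to measure, even after ultrasonic extraction. That is why the moment you remove them can matter more than the equipment you choose. Filter at the outset and your Folin value may be a fifth to a third low. Centrifuge hard instead and you can lose as much or more, with beautifully tight replicates.

Therefore, shake the extract, pipette it cloudy, and let the whole reaction run. Only then filter through 0.22 μm Nylon 66, and read straight away. Give standards and blanks the same treatment and timing. Subtract the blank and the intercept, divide by the slope, and multiply by the dilution.

Evidence across juices is thin, so try both orders on your earliest and latest samples. One minus the ratio of the early-filtered to the late-filtered result is your fractional loss. Check reacted standards with and without filtration too, because a membrane that binds ABTS dye imitates an antioxidant. And remember that extra reducing power need not all be phenolic.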